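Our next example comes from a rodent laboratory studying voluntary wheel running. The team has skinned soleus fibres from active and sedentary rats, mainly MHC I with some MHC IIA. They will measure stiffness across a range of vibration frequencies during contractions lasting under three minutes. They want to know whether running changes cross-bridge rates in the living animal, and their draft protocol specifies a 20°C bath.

Try 37°C before settling for a cool bath, because cooling can even reverse an effect. Heat fragility appears partly a matter of technique. Human I and IIA fibres tolerate three warm minutes with only about 5% excluded when you fix their ends with glutaraldehyde, activate first at 15°C and limit oscillations to 0.05% of length. That figure is not established for rats, so pilot those precautions together. Count poor fits and tension losses above 10% by type, then divide each target by its passing fraction and that type's abundance.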